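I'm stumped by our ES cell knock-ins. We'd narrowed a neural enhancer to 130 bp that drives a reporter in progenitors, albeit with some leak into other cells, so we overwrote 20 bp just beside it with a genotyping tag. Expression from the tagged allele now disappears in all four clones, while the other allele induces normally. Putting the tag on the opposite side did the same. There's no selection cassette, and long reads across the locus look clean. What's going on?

Most likely the functional enhancer is larger than 130 bp, and both tags overwrote parts of it. A core that works with its flanks deleted can be silent when they are substituted, so your reporter didn't show that they were dispensable. At the native locus it may need flanking sites to open chromatin or overcome repression. Its leakiness also hints that regulatory sequence is missing.

The other main suspect is the tag itself, which could carry a repressor site to either position. To distinguish them, replace the same 20 bp with unrelated, motif-screened sequence of equal length, since a deletion also changes spacing. Continued silence implicates the flank, while recovery implicates the tag. First, though, if your expression assay depends on the tag, confirm the loss using a transcribed SNP.

For a usable allele, move the tag a few hundred bases away, outside the conserved region and progenitor accessibility peak, or genotype with an existing SNP.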